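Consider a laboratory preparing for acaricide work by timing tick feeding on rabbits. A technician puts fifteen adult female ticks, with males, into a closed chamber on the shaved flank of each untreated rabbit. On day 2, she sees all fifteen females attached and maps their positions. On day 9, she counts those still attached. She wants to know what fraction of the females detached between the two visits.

Can she simply subtract? Recall when that gets us into trouble. With tiny larvae on a host carrying a systemic drug, many feeders are overlooked. Some turn up at the later inspection and cancel out departures, while poisoned ones hang on after death. The change in attachment then tends to exaggerate efficacy, and we need to recover replete larvae from each host and follow them through the molt.

Now look at her starting count. Fifteen females went in, and fifteen were seen attached. There is no hidden female to appear later, and none is still waiting to attach. The chamber admits no newcomers. Nor has a drug been given that would leave dead ticks fixed to the skin.

So yes, she should subtract. If R females remain on day 9, then 15 − R have detached, and the fraction is (15 − R) / 15. She calculates this for each rabbit and reports the mean and spread across rabbits. That ordinary arithmetic answers the question she asked.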